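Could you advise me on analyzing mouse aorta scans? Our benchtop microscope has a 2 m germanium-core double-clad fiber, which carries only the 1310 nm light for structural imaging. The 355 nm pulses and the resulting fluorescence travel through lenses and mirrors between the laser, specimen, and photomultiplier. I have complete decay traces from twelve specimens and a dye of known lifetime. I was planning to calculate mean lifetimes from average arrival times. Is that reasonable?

Yes, go ahead. An early burst of fiber fluorescence needs gating out when ultraviolet excitation and returning emission share a germanium-core fiber. Yours carries only infrared, and your fluorescence path bypasses it, so that burst cannot arise.

Subtract each trace's constant baseline and compute its average arrival time, ΣtI(t)/ΣI(t), from the intensity I across the whole pulse, including five to seven lifetimes of tail. Do likewise for the dye at identical settings. Subtract the dye's average from the aorta's, then add the dye's known lifetime to get your answer.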